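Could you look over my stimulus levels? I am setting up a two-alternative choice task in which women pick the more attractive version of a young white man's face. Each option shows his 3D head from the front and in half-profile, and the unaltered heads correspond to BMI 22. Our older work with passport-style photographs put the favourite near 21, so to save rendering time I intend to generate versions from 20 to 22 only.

Widen the range to 18 through 26, because your ceiling may cut off the peak. Going from frontal photographs to two-view 3D, provisionally add about 1.4 BMI units, which removes the expected preference for slimming. Reusing your old raters would not protect you, since format matters much more than the panel. That allowance comes from limited evidence with sliders, so check it in your choice task. Have the same women judge both formats in randomized blocks, estimate each woman's two peaks, and average the differences. Test each format against 22 separately.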